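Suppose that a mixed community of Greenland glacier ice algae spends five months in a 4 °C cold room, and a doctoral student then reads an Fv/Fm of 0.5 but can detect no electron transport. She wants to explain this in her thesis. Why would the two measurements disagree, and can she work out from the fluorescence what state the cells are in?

These algae do keep a ratio near 0.5 after such storage while photosystem II transport becomes unmeasurable. The biological reason is unsettled. Deriving the two quantities shows why her readings cannot decide it.

The detector sums fluorescence from every cell in view. Following dark adaptation, it records a baseline, F0, and a flash-induced peak, Fm, giving Fv/Fm = (Fm − F0)/Fm. Scaling both signals by the same factor leaves the ratio unchanged, so it does not count contributing cells. Nor does a single flash test continuing electron flow.

Under irradiance E, the corresponding signals are F and Fm′. Their fractional gap is the operating efficiency, and crediting photosystem II with half the light gives rETR = 0.5 × E × (Fm′ − F)/Fm′. Detecting transport thus requires a gap larger than the noise while the light is on.

Many largely inactive cells that retain photosystem II might produce a gap in darkness and none in light. Alternatively, a few active survivors might supply the dark signal while their transport is too faint to register. Either could fit, and neither is proven.

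She can still establish whether activity is measurable:

1. Obtain Fv/Fm and a rapid light curve from the same aliquot, dark-adapted for 5 minutes or longer.
2. Use nine light levels between 0 and 3,480 µmol photons m⁻² s⁻¹, holding each for 20 seconds.
3. Compute rETR throughout and set its maximum against the day-zero value, which belongs in every such incubation.
4. Check a flat result against a filtered blank and active algae diluted to equal raw fluorescence. Concentrating the cells and softening the steps are the first remedies to try.
5. Return some cells to favourable conditions to test recovery before using the words dormant or dead.

If the curve stays flat, her thesis should report persistent variable fluorescence without detectable transport, present both explanations as possibilities, and make no claim of activity.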